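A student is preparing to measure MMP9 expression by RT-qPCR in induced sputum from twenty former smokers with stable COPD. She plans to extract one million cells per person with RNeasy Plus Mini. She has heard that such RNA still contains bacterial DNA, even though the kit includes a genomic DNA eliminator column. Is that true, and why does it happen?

Question 1. Does the DNA really remain, and why?

Yes. Standard extraction leaves enough for a PCR band, and it inflates absorbance without showing in human-specific controls. The best explanation is that some bacteria come through the lysis buffer intact and keep their DNA from being removed.

Question 2. Does clearance by beads prove that explanation?

No. Small ceramic beads do make the DNA undetectable by endpoint PCR with her kit. Breaking bacteria is their likeliest role, though smoothing out a viscous lysate could also account for it. Beads alone are insufficient, as DNA remains with TRIzol, Direct-zol or TriPep.

Question 3. What should she do?

She should vortex each aliquot for 5 minutes in the recommended volume of kit lysis buffer with mixed 0.5 and 1.0 mm ceramic beads. After centrifuging at 12,000 × g for 1 minute, she should take the supernatant through the eliminator column and remaining purification. Repeated DNase would give higher Ct values, so she should omit it and confirm clearance by universal bacterial PCR without reverse transcription, beside blank and spiked controls.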